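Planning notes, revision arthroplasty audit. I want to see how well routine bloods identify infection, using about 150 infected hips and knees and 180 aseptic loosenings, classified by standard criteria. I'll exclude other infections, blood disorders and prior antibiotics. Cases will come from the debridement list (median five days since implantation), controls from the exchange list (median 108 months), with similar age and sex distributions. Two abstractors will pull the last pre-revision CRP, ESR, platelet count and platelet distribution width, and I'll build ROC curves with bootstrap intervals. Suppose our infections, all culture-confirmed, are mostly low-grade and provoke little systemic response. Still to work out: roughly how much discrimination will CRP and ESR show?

Let's follow everything that happens to this blood before we see a number. At the tube, EDTA swells platelets over time, which affects distribution width, while delay and temperature can shift ESR. CRP is fairly stable in serum or plasma. Both groups presumably share those procedures, so they should create little separation.

Now we step back to the implantation itself. Cutting tissue, reaming bone and seating the prosthesis provoke a large acute-phase response without any bacteria. CRP peaks around days two to three and is often still roughly 40 to 100 mg/L on day five. Rising fibrinogen, helped by anaemia from blood loss and fluids, brings ESR near its peak about then, and it stays raised for weeks.

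Our controls are nine years past that stimulus, so most will have CRP below roughly 10 mg/L. Low-grade infection might add a few to a few tens of mg/L, which makes surgery the larger signal. Culture confirmation, similar ages and bootstrapping do nothing to remove it.

So we should expect excellent apparent discrimination from both markers, with AUCs of roughly 0.9 or higher, despite the mild infections. Those curves will mostly identify recent surgery, and uninfected patients on day five would also test positive. To measure discrimination for infection, we need late infected exchanges against late aseptic ones, and early infections against uninfected patients at the same postoperative day. We would expect much weaker performance there. Statistical adjustment cannot rescue the present groups if their timing barely overlaps.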